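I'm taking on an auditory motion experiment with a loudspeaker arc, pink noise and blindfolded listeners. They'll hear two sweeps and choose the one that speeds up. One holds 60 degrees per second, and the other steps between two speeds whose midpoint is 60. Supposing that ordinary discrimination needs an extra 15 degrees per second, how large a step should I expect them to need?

The reference lies halfway along the change, so either endpoint alone can reveal the target. In any such design, the total change overstates the difference a person has to resolve.

A listener comparing final speeds would need 45 to 75, a step of 30. One comparing changes within sweeps would need about 21, if the estimates have independent, equal noise. I could mistake either for insensitivity to acceleration, especially by quoting 30/45 against 15/60. Those predictions are borrowed from vision, so 21 to 30 is only a provisional range for hearing.

To check, I'll use the threshold that is actually comparable, (final speed − 60)/60, read at the same accuracy as each listener's ordinary threshold. Equal sensitivity should give about 0.18 to 0.25. I'll suspect an additional cost only if it reliably exceeds their own ordinary Weber fraction.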